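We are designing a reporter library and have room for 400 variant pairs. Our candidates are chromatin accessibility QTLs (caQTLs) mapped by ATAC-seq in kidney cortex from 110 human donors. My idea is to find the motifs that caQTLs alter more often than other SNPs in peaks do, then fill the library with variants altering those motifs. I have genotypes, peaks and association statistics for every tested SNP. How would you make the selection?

First divide your peaks by cell type, and run the motif test with both caQTLs and non-associated control SNPs drawn from the same region set. A public single-cell ATAC atlas of adult cortex can define the sets without involving your donors. Otherwise, a podocyte factor's few sites are swamped by unrelated caQTLs and inert motif matches, and its variants may never reach your library. Restricting only the caQTLs would reward motifs that are merely common in podocyte enhancers.

For each SNP, subtract the less accessible allele's motif score from the more accessible allele's. Treat an absolute difference above 2 as altered, checking neighboring cutoffs for your scale. Compare altered fractions by Fisher's exact test, correcting over every motif and set. Run your all-peak test too, for broadly acting factors.

Then divide the 400 slots among nonredundant motif groups from both analyses, favoring those whose affected regions are open in cells expressing a matching factor. Record each variant's cell type, because a reporter may show nothing in host cells lacking that factor.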